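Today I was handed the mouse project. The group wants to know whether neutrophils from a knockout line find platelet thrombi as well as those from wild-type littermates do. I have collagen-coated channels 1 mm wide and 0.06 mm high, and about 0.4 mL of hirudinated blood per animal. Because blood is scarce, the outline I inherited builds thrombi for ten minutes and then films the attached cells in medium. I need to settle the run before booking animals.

I need blood flowing throughout filming. Human neutrophils slow and lose their upstream heading after washout or stopped flow, probably because the thrombi stop growing. In medium, my wild types might look defective too.

At 100 s⁻¹, flow equals shear × width × height²/6, or 3.6 µL/min. Thirty minutes takes 108 µL plus dead volume, which I can afford. I will label the blood itself, wait ten minutes, and track for twenty under unchanged perfusion, redrawing thrombus edges over time. Mice may differ, so I will first check wild-type directionality with and without washout.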